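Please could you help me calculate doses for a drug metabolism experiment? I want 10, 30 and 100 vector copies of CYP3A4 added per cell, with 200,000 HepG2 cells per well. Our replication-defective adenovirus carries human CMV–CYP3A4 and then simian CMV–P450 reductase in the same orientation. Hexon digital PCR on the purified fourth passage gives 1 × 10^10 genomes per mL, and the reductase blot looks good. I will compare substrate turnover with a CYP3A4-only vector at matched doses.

You need a CYP3A4 copy measurement before setting those volumes. Hexon PCR also counts genomes that have dropped the gene, and your layout invites that loss. The two CMV promoters, though only some 61% identical, can recombine and leave mostly reductase-only virus within three passages. Your comparison would then be badly mismatched.

Assay CYP3A4 and hexon in both the stock and its parental plasmid, and calculate f = (CYP3A4/hexon in virus) ÷ (CYP3A4/hexon in plasmid). Too little is known about deletion rates to guess f. Also digest both DNAs, looking for a depleted CYP3A4 fragment and new bands.

Your volumes per well are 0.2/f, 0.6/f and 2/f microlitres of stock, pipetted from a suitable dilution. Use them only if f is near one and the digest is clean, since f is the maximum possible intact fraction.

If f is low, adding more would also load the cells with extra particles and reductase. Remake the vector with CMV plus the unrelated EF1α promoter and distinct polyadenylation signals, then measure it again before dosing.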